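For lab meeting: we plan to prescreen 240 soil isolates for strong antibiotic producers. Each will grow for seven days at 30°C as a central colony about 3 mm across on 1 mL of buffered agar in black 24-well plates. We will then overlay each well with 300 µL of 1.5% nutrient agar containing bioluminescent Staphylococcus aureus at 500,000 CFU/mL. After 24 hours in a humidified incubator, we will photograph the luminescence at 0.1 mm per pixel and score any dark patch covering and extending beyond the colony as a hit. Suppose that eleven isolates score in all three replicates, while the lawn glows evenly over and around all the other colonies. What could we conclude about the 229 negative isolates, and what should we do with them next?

The tempting reading is that the 229 aren't strong producers, so let's consider how a strong one could have escaped us.

The wells are small, and seven days is long enough for a small molecule to spread throughout the agar. More antibiotic could therefore mean a less distinct patch, because no bright lawn would remain to outline it. But that would leave a dark well, and all our negatives glow. The same observation rules out a failed overlay or oxygen starvation severe enough to extinguish the reporter.

Could diffusion have diluted the product away? With only 1 mL beneath the overlay, it has little room to escape, and the lawn glows even directly above the colony, where a poorly diffusing compound should be most concentrated. Nor should we miss a patch optically: a 3 mm colony spans 3/0.1 = 30 pixels, and black walls limit light from neighbours.

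Could the lawn have recovered? Each well receives 0.3 × 500,000 = 150,000 CFU, so rare resistant mutants would give scattered bright spots rather than an even glow. Weak or short-lived inhibition could be hidden as growth catches up by 24 hours, and subinhibitory doses might even brighten the reporter, but neither is the strong activity we are screening for. The eleven reproducible hits also show that this format can reveal inhibition.

What remains is the scope of the test. Production depends on nutrients, timing and neighbouring organisms, and our indicator won't respond to every antibiotic. Some negatives may well make useful compounds under other conditions or against other targets, but finding those would be a different screen.

We can conclude, with good confidence, that the 229 show no strong, sustained activity against this S. aureus strain under these growth conditions. We should leave them in the frozen collection without retesting and take the eleven forward. We would expect repeating the same assay on the negatives to yield little or nothing.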